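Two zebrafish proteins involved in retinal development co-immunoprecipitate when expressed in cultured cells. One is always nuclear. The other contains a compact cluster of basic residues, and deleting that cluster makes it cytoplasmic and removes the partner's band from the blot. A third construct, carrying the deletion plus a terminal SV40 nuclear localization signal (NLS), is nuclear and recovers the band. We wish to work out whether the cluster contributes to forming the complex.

Begin with what produces a band. Given adequate expression, the protein must both reach its partner and be able to associate with it. Schematically, signal = access × association.

Deletion brings access near zero, so the missing band says nothing about the second factor. Replacing the whole cluster with alanines has the same defect.

Adding an NLS restores access, but the association now measured belongs to a protein containing a new basic cluster. Either the native cluster was unnecessary for binding, or the new one has replaced it. Both predict a band. Moving the addition farther away cannot separate them, because distance along a chain need not mean distance in space.

We therefore need a change that preserves access, alters the native cluster and supplies no substitute. Importin makes this possible: within the four-residue classical monopartite core, it relies on the first, second and fourth residues and tolerates variation at the third. The partner may be more selective. The procedure follows.

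1. Align the cluster to that core. Bipartite or nonclassical signals need their own tolerant positions found first.
2. Mutate position three alone, without an extra NLS. Make alanine and a milder replacement, borrowing from a poorly binding nuclear paralog if one exists.
3. Image both mutants to establish that access is intact.
4. Compare their co-immunoprecipitation with wild type and the deletion at similar input levels. Loss in a nuclear mutant implicates the cluster beyond import, whatever the rescue showed. Retention shows only tolerance of those changes, because the basic residues might do both jobs.
5. Reverse the argument by converting the paralog's NLS into this motif at each candidate site, checking that localization holds. A gain adds support. Failure is weak evidence, since a neighboring fold may obstruct the site.

Experimental support is narrow and qualitative, and replacement by the added NLS is a hypothesis. These assays neither exclude contributions from flanking regions nor establish direct contact or a role in the fish.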